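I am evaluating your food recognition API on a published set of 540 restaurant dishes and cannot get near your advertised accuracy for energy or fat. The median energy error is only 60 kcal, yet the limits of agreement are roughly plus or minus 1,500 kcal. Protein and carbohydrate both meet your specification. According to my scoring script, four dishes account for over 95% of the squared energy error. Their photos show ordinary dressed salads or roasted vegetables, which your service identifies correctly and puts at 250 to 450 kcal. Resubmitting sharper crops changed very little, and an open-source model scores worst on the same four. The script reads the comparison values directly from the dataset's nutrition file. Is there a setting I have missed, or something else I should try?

The likeliest problem is the dataset's reference values for those four dishes, which no API setting will fix. Your figures imply errors of roughly 8,000 to 9,000 kcal each, about the energy in a kilogram of oil. An overstated oil or dressing quantity would inflate energy and fat, spare protein and carbohydrate, and defeat both models.

Open those four rows in the nutrition file and compare fat in grams with the dish's weight. Check that any listed ingredients add up to that weight, since a plausible total can hide a corrupt entry. Look for a whole batch of dressing assigned to one serving, then for a unit or decimal error. If the raw rows are sensible, print the values your script reads, in case it mishandles decimal separators or a missing-value code such as 9999.

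Check for a corrected release and tell the authors what you find. Recalculate weight and all nutrients if the intended quantities are clear. Otherwise, apply one exclusion rule to all 540 dishes, such as fat exceeding dish weight or energy above 9 kcal per gram. A large prediction error alone never justifies removal. Compare the listed weights with the photos too, since a weight summed from ingredients would share the mistake.

Score the same predictions against the original and corrected values, and report both with the numbers changed or excluded. Correcting or removing those four should bring your limits to about plus or minus 335 kcal or less. If that still misses the specification, plot the remaining errors against portion size and fat content, since oil is hard to judge from photographs.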